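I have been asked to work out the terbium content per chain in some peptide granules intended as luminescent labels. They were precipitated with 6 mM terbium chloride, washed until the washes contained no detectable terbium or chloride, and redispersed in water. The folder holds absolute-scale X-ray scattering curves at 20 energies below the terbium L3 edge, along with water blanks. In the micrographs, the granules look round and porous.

My first question is whether any terbium in these particles could be something other than bound. Aggregates sitting in excess lanthanide chloride can accumulate salt that survives blank subtraction, and then the fit needs a separate salt phase to avoid inflating the ratio. These porous granules, though, were washed until nothing more came out and were measured in water. The retained terbium is what I want to count, so I will use the ordinary homogeneous sphere.

I will separate the curves with I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R and check that I_R ≥ I_C²/I_S. Then I will fit all three terms together as lognormal spheres of hydrated peptide·Tbₓ. The metal density is simply x times the peptide number density. A salt component would only add parameters with nothing physical to describe.

I will keep the mass density plausible, see how much x moves across that range, and report it as terbium retained per chain after washing. ICP-OES and ultraviolet absorbance on leftover suspension will serve as the routine check.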